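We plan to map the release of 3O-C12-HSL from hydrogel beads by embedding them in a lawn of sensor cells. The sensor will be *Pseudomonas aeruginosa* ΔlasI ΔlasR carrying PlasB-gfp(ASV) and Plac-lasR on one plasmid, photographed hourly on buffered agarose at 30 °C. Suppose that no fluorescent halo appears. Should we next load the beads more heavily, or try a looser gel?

Both options assume that the lawn can answer, yet one of its essential genes has been swapped for a substitute that you haven't tested. A replacement can be perfectly correct in sequence and still be inadequately expressed in a particular organism. Your substitute is the plasmid's lasR. If it does nothing, every formulation will look as though it traps the signal, and you could discard good beads.

Plac-lasR can indeed leave a *P. aeruginosa* lasR mutant with no detectable response. Poor lac promoter activity is the probable reason, although lac works in other *Pseudomonas* constructs and labs' findings disagree. Leave the beads aside and put the plasmid into a ΔlasI strain that retains chromosomal lasR. Give both hosts solvent or 1 µM dissolved signal for about six hours. If only the lasR-intact one lights up, make your lawns from it.

Before converting halos into release profiles, calibrate that lawn with log-spaced doses from 1 nM to at least 10 µM, since 1 µM isn't reliably saturating. Verify the plateau and add points around the half-maximum. Also measure fading in buffer without nutrients or signal. GFP(ASV) can need roughly six hours to fall by half, so photograph for at least six hours to catch the rise, and allow for halos that outlast release by many more.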